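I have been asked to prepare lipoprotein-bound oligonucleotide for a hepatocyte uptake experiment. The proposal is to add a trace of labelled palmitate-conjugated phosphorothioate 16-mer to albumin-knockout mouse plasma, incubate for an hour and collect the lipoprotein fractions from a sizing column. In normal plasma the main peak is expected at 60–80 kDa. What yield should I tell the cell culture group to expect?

The proposal assumes that a peak has a single owner, whose removal will empty it. But a position on a size scale can house several molecules, and the famous one gets all the credit. Blots of the cell-death protein gasdermin D show this: two fragments run almost together, and only one matches the pore-forming form.

Albumin is my famous occupant. If a neighbour of similar size also binds the conjugate, it can collect what albumin would have carried, and I will have promised far too much material.

Whether that happens has to be learned from plasma itself. The evidence is slim, but such a conjugate stays mainly at 60–80 kDa in the knockout. Histidine-rich glycoprotein may be responsible, since it binds the oligonucleotide at low-nanomolar concentrations regardless of palmitate. Illustrative ratios of concentration to Kd put it at a few hundred, against about 30 for HDL and 25 for LDL.

So I will forecast a poor yield. Before anyone plates cells, I will recalculate those ratios for all candidate carriers using measured knockout concentrations, then run one pilot sample beside free probe and measure the lipoprotein share directly.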